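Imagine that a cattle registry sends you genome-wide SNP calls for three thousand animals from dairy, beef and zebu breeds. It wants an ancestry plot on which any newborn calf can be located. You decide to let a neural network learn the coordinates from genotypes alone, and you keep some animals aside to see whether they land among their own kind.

A rushed model would misplace perhaps four times as many calves as necessary, because its builder made matching training views just by blanking markers. Blanking more is no cure. What helps is changing alleles without telling the network where. For each view, pick a rate uniformly between zero and 99 percent. At that rate, move genotypes one step: zero or two to one, and one either way by coin toss. Yes, that far exceeds real mutation. Only then blank some calls. This advice rests on little testing, so let your reserved animals judge both versions.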